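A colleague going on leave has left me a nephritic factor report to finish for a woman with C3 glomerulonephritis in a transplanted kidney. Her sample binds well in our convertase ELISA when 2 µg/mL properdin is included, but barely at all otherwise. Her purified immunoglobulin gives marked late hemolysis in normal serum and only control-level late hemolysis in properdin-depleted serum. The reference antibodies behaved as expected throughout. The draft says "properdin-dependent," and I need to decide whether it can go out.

My one hesitation is the single properdin concentration. That causes trouble when someone assigns a subtype from binding alone, especially by calling a sample independent because it is positive in both wells. An antibody whose function is suppressed by circulating properdin can give that same pattern.

Here I already have function under both conditions. Her immunoglobulin stabilizes in normal serum and stops when properdin is removed. An inhibited antibody would do the reverse, so the draft's reading holds.

I only need my normal arithmetic check. For each serum condition, I will take mean lysis at the times when the control has reached background and divide it by the matching pool's mean. I will compare that ratio with the condition's healthy donor mean plus three standard deviations. Then I will verify that her C3b-only signal was subtracted from the ELISA values.

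With those checked, I will release the report as properdin-dependent, citing the hemolytic results and listing the binding values. It need not wait for further experiments.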